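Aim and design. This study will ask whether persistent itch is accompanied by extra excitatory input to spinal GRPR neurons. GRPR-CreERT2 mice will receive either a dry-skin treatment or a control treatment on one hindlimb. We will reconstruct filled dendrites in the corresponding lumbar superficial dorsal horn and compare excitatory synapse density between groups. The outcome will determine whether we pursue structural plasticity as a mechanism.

Synapses will be counted with Cre-dependent PSD95-tagRFP in place of Homer immunostaining. Many synapses on these neurons show very little Homer signal, even in well-stained tissue and despite undiminished Homer1 mRNA. They are likely to go uncounted, and any change in their visibility could pass for a change in number. The tag labels most spines, though its counts have never been benchmarked against Homer's.

Each intraspinal site will receive 300 nl containing AAV9.flex.PSD95-tagRFP (4.95 × 10⁹ gene copies) and AAV8.flex.GFP (2.58 × 10⁸ gene copies). One or two 3 mg intraperitoneal tamoxifen doses will follow four to five days later, with fixation after another two weeks.

An observer blind to treatment will score spine and shaft puncta on doubly labelled dendrites only. The glutamatergic bouton channel will stay concealed until selection ends, then serve to confirm apposition. Because added PSD95 could influence synapses, both groups will include fill-only mice for comparison of spine density.

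We will pursue structural plasticity if confirmed puncta per micrometre, averaged by mouse, are higher with dry skin.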